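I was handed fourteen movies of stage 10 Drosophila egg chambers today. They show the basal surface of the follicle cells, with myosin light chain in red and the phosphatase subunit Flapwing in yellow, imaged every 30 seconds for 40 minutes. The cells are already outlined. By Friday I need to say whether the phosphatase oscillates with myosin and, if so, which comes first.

Averaging within those outlines would mislead me. During a pulse, phosphatase shifts toward the myosin patch while its basal total barely changes, so gains cancel losses. Trimming off the junctions leaves most of that cancellation.

I'll use time-averaged myosin alone to place a small square inside the brightest medial patch's half-maximum contour, and keep it fixed relative to the cell. Then I'll cross-correlate the bleach-corrected channels for the delay, both there and over the full outline. Pulses in the square with a flat whole-cell mean would point to redistribution.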